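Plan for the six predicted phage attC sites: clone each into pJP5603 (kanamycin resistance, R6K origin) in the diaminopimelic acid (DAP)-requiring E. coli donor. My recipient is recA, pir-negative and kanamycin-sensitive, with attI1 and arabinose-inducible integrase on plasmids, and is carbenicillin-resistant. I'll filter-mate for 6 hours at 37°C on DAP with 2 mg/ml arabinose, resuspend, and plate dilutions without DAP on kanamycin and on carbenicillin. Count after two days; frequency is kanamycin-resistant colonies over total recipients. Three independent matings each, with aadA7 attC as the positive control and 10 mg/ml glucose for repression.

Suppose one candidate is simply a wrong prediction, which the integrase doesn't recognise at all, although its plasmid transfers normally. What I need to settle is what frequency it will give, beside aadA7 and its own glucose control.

I need to work out how a kanamycin-resistant colony could arise without attC recombination. The plasmid enters normally, but its R6K origin cannot replicate without Pir, and the recA recipient essentially lacks homologous rescue. Transient resistance will not sustain a colony. Donors cannot grow without DAP, and carryover after resuspension should be too small to support them.

Could the integrase capture the plasmid anyway? It can occasionally join attI1 to secondary sites in the backbone, but this is normally orders of magnitude rarer than attC recombination. Spontaneous resistance and rare transfer of pir from the donor could also contribute stray colonies, but should come nowhere near a functional site.

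I therefore expect the wrong candidate to give no colonies or a handful, roughly 10⁻⁸ to 10⁻⁶ per recipient or below detection, against roughly 10⁻⁴ to 10⁻² for induced aadA7. It should be about the same as its own glucose control, or marginally higher through secondary-site events, whereas aadA7 should drop sharply on glucose. I would report zero counts as below the detection limit, use empty pJP5603 to define background, and check any marginal positives by junction PCR and sequencing.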